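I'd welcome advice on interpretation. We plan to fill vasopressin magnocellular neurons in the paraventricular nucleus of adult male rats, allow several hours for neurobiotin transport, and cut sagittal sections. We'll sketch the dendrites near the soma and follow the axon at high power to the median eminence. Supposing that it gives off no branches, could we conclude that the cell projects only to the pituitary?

You would be drawing a conclusion about a whole object from one of its parts. Showing that one exit leads to one place excludes other destinations only if there are no other exits, and people rarely check that once they have found the exit they expected.

Your unbranched axon would tell you nothing about the stems sketched as dendrites. If one continues to the preoptic area, you would be calling a centrally projecting cell purely neurosecretory.

So the conclusion wouldn't follow. These neurons can send several axon-like processes directly from the soma or proximal dendrites. The evidence is limited and mainly from light microscopy, but it is enough that you must look.

Follow every stem to its end before classifying it, especially medial ones, which can run among dendrites and then descend beside the third ventricle. When a fiber disappears at the stria medullaris, fornix or internal capsule, examine the tract and its targets for returning label. Report independent origins, collaterals and ambiguous beaded processes separately. Because filling is incomplete, give these as minimums, and word a negative result as "no central projection detected".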